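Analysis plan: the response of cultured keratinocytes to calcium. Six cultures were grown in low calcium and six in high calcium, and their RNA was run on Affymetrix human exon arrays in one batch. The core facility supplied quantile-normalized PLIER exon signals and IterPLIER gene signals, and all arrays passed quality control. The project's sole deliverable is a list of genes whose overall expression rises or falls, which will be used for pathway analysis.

We will use the IterPLIER gene signals as delivered. These estimates cause trouble when they are subtracted from PLIER exon signals to measure splicing. The gene estimate tends to move further than the exon estimate, leaving false skipping in up-regulated genes and false inclusion in down-regulated ones. Such an analysis calls for RMA at both levels.

Our question concerns overall expression alone. The exon table will never enter the calculation, so there is no subtraction in which the mismatch could arise. IterPLIER and RMA perform similarly for detecting differentially expressed genes, and reprocessing is unnecessary.

We will add a small stabilizing constant to the linear gene signals, take log2, and remove genes that are not expressed in either condition. High and low calcium will be compared with a moderated t-test, with the Benjamini-Hochberg false discovery rate controlled at 5%. We will report each gene's fold change and adjusted p-value. Rising and falling genes will then be tested separately for pathway enrichment, with all expressed genes as the background.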